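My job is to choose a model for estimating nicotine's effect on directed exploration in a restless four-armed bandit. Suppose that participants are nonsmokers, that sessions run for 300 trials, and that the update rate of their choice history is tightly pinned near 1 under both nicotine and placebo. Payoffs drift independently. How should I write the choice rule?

Withdrawal on placebo days would be the usual objection, but these are nonsmokers.

I'd ordinarily use a previous-choice bonus, which dictates how long repetition lasts. Dictating something false makes the remaining parameters cover for it. When people repeat older choices, they favour low-uncertainty arms and look less exploratory, so a drug that loosens this habit can disguise falling exploration. That is the reason for fitting a decaying trace with drug shifts on its weight and update rate.

All this requires memory beyond one trial, though. At an update rate near 1, each choice overwrites the history, and the trace is effectively the previous-choice bonus. Since that holds in both conditions, nothing appreciable is omitted.

I'll use the ordinary softmax rule with Kalman-filter values, an uncertainty bonus and a previous-choice bonus, and estimate hierarchical nicotine shifts on exploration, repetition and inverse temperature.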